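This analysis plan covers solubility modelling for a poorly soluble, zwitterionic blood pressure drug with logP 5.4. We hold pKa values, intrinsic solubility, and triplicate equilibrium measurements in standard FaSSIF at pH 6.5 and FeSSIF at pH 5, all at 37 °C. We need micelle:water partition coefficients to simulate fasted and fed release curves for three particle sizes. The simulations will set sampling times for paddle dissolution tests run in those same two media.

Fit the coefficients directly to the existing standard pair. Additional media are warranted when a lipophilic zwitterion's coefficients must predict solubility-limited absorption in the intestine. Fatty acids are present there, and oleic acid can roughly halve fasted solubility, so standard media may understate a food effect. Here the prediction concerns vessels filled with the very media already measured, and no mismatch in composition arises.

We will estimate the neutral and ionized coefficients, Kn and Ki, from S = S0(1 + Kn·B/W) + Si(1 + Ki·B/W). S0 is intrinsic solubility, Si is ionized aqueous solubility at the recorded pH, and W is 55.6 M. The bile salt concentration B is 0.003 M for FaSSIF and 0.015 M for FeSSIF.

After confirming that the fit reproduces both solubilities within replicate scatter, we will simulate each particle size at the planned vessel volume and paddle speed. Sampling times will cover the early rise and the plateau of each curve. The report will state the media, pH and temperature to which the coefficients apply.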